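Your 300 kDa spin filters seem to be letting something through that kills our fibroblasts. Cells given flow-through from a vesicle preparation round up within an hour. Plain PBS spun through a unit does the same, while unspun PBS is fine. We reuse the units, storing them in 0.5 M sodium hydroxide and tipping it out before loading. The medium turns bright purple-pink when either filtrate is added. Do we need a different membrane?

A different membrane is unlikely to help, because this is almost certainly sodium hydroxide carryover. Purple-pink phenol red means the medium has turned alkaline, and your spun PBS shows that the cause comes from the unit. Tipping out leaves hydroxide in the membrane and its support. Just 20 µl carried into 1 ml gives 10 mM, enough to overwhelm PBS.

To confirm it, put spun and unspun PBS on pH paper. The simplest fix for cell work is a fresh unit prerinsed with sterile PBS. If you need to reuse them, do the following.

- Rinse the insert, cap and collection tube with sterile water.
- Spin through two or three full loads of water, then two of PBS, emptying the collection tube each time.
- Check that the last water rinse is no longer alkaline, since PBS can hide small residues, and that the final PBS filtrate matches your stock within about 0.1 pH unit.
- Let PBS stand in the unit for ten minutes, spin and check again, to catch hydroxide slowly leaching out. Keep the membrane wet until loading.

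Before risking another preparation, treat cells with unspun PBS, PBS from a washed unit and PBS from a new, rinsed unit. All three should be harmless. If the reused unit is still toxic at neutral pH, retire it. Only if new, rinsed units also harm cells would I try another type.

Check the storage compatibility too, as many spin filters are intended for single use. Polyethersulfone tolerates alkali better than regenerated cellulose, but long soaks can also damage housings and seals and let vesicles through. If the instructions allow, clean briefly with 0.1 M hydroxide, rinse, and refrigerate in 20% ethanol, which also needs washing out.

Repeat the affected experiments with fresh vesicles. The retained material met the same hydroxide, and neutralising it won't undo any damage.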